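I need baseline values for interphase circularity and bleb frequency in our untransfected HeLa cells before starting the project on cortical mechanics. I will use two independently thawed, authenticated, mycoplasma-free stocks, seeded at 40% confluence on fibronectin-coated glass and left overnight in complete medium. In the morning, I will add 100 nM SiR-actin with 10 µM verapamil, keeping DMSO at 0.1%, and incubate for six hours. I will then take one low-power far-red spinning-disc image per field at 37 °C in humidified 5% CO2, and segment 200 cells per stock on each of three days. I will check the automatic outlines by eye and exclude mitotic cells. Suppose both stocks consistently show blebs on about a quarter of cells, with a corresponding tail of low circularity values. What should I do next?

Blebs on a quarter of well-attached interphase HeLa cells would make me pause, although lines vary enough that I could not call the figure impossible. Two authenticated, mycoplasma-free stocks argue against contamination or a bad thaw. Overnight attachment on fibronectin should be past the blebbing of early spreading, and I have excluded mitotic cells. A single low-power far-red exposure at controlled temperature and CO2 gives light little chance to cause the shapes it records.

Checking outlines by eye makes segmentation error unlikely. The low circularity adds no independent support, though, because blebs lengthen the perimeter and so lower that value automatically. Both measurements could be accurate descriptions of cells that I have disturbed.

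What has every cell experienced, regardless of stock or day? Each has spent six hours in SiR-actin and verapamil. The probe derives from jasplakinolide, which stabilises actin filaments. A dose of 100 nM is usually considered gentle, but verapamil inhibits efflux and so raises the amount inside the cell. Verapamil also blocks calcium channels and may have effects of its own. Blebbing depends on cortical turnover, contractility and membrane attachment, so even a mild disturbance could alter exactly what I am measuring. The 0.1% DMSO worries me much less.

If labelling is responsible, it would reproduce faithfully in both stocks, and I would enter a drug response as my baseline. Later treatments would then be compared with an already altered cortex, which could mask or exaggerate their effects. I am unsure whether that is happening, and more labelled cells cannot tell me.

I will hold off adopting the values and compare sister dishes given DMSO alone, verapamil alone or the full labelling mixture for six hours. I will image all of them by the same transmitted-light method and score them blind, so that bleb detection does not depend on the probe. If they agree, I will keep my baseline. If the treated cells bleb more, I will take it from the cells given neither drug.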